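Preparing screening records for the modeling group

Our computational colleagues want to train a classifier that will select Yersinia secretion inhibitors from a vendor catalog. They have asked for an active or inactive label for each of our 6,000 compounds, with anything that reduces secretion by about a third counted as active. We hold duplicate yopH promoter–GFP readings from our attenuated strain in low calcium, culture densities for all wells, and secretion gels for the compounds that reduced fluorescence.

Measure secretion for all 6,000 compounds and assign the labels from those values. GFP responds to a secretion block through feedback that seems to need about 70% inhibition or more. Labels based on GFP could mark compounds with 30–50% inhibition as inactive, teaching the model to reject chemistry we want. Moving the GFP boundary cannot separate compounds that leave GFP unchanged.

1. Plot each readout against gel-measured secretion for titrations of known inhibitors, including a partial one. The 70% figure has little evidence behind it, and GFP labels are acceptable if this check shows that they resolve modest inhibition.

2. Run the full collection on the YopM–β-lactamase strain, because enzyme in the supernatant reports export without relying on feedback. Pregrow at 26 °C in low calcium, load 25 µl per well in 384-well plates, add compounds to about 50 µM, and incubate for two hours at 37 °C. Centrifuge, add 10 µl of supernatant to 10 µl of 500 µg/ml nitrocefin, and take the 490 nm absorbance (A) 30 minutes later.

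3. Score inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null), where the null is a nonsecreting mutant. Account for density so that poor growth does not count as activity. Use replicate noise to place the boundary, aiming to resolve about 30%, and never let normal GFP overrule a reproducible result.

4. Counterscreen for toxicity and β-lactamase inhibition, since both mimic activity. Confirm on gels of native translocators and effectors, which can respond differently.

5. Annotate actives that lower GFP by retesting at 37 °C in high calcium, where feedback is off. An lcrF deletion shows whether the signal can fall further. Record a decrease seen only in low calcium as probable feedback. Otherwise, check unrelated genes and virulence plasmid copy number for broader expression effects.

6. Test actives for translocation and host cell toxicity, because broth results may not carry over. Tell the modelers that the labels do not cover inhibitors of translocation alone, which need a cell-based screen.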